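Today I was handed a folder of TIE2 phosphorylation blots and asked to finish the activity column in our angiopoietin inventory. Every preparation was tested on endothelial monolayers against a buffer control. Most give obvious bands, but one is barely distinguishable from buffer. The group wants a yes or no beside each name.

These bands come from pooling receptor from entire cells, so activation confined to a small junctional fraction can look like baseline. I'll leave that entry open and stain confluent cells for phospho-Tyr992 and total TIE2 after an hour's treatment. Within contacts traced without the phospho channel, I'll take the background-corrected ratio of phospho to total. A repeatable increase over buffer across at least three experiments earns a yes. A no needs negative imaging with working controls. Since this readout has only narrow validation, I'll include a knockdown check.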